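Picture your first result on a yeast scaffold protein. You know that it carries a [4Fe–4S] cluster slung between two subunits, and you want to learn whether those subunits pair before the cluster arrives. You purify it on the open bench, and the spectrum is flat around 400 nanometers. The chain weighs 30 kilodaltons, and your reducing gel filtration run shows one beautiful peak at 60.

Did the subunits pair first? You cannot tell, because a site without cluster may still contain metal. Stray zinc can tie those same cysteines together invisibly, and reductant leaves it there.

So strip the protein overnight at room temperature with 100 millimolar dipicolinic acid in 25 millimolar MOPS, pH 7.0. Compare sizes before and after at matched concentrations. Next, test a properly folded cysteine-to-alanine mutant. Then remove the chelator and restore the cluster without oxygen. Monomer, monomer and colored dimer, in that order, mean that the cluster drives pairing. The metal explanation rests on little direct evidence, so test it by elemental analysis.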